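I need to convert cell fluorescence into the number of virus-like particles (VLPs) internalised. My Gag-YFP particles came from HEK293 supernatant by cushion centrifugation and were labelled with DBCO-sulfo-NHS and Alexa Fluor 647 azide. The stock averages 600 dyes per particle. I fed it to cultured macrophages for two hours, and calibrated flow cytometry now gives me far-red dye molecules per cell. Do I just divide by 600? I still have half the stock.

That division assumes the far-red dye entered on VLPs. Your cushion also collected extracellular vesicles, and amine chemistry can favour them overwhelmingly, although both bud from HEK293 cells. Hundreds of dyes per particle are compatible with over nine tenths of VLPs appearing unlabelled, so you may have measured vesicle uptake.

Use the leftover stock to find out. Count YFP particles and all scattering particles by nanoparticle tracking, and call the YFP-negative share f. Next, harvest vesicles from a mock transfection grown on the same timetable. Label them under your original conditions, at the vesicle concentration your mixture had, and subtract a no-DBCO control to get E dyes each. Provided they resemble your co-produced vesicles, the VLP load is (600 − fE)/(1 − f). Carry the replicate errors through.

Also image the stock, checking how many YFP spots have far-red signal within about 200 nm and how bright they are beside dye-only spots.

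If the VLP load is indistinguishable from zero and few spots overlap, no divisor will recover VLP uptake. Repeat the assay with a readout tied to Gag.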